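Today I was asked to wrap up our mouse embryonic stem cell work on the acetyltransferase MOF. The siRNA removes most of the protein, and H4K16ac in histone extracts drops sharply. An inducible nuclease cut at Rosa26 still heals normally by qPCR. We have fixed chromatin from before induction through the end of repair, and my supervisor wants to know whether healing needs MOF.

Measure MOF and H4K16ac beside the cut at every harvest before answering. That is my first job, because leftover enzyme too scarce to acetylate the genome could still serve one locus.

I'll express ChIP as percent input, subtract IgG and normalize H4K16ac to total H4. Wherever control MOF clearly exceeds background, I'll divide the knockdown signal by the non-targeting signal.

Since MOF adds this mark, both occupancy and acetylation should remain low throughout. If either climbs, however late, I can't call MOF dispensable, and I'll repeat these checks after acute degradation.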